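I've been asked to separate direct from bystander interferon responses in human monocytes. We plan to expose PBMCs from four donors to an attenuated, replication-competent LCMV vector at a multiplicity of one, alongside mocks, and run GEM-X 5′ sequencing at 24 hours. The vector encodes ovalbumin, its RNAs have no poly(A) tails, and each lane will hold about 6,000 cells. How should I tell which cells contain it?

My target lacks the handle that the kit was built to grab, which tempts me to count it as invisible. But a reagent's intended target doesn't define everything it captures. Short primers can pair at other sites, and whatever they copy goes unnoticed unless the analysis looks for it.

Here the reagent is oligo-dT. If I wrote it off, I would spend weeks on custom primers to get a signal that the ordinary libraries already carry. It does capture LCMV RNA, possibly by priming internally, although that isn't established. At this dose and time, I can expect roughly a third of monocytes to score positive.

So I'll leave the primer alone and aim for at least 30,000 reads per cell. I'll append the NP, GP, L, Z and ovalbumin coding sequences to the human reference as annotated genes, and align every sample to it. Any vector gene will make a cell positive, provided that mocks are negative and empty droplets show little background. Then I'll compare positive, exposed negative and mock monocytes, allowing that my bystanders may include missed infections.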